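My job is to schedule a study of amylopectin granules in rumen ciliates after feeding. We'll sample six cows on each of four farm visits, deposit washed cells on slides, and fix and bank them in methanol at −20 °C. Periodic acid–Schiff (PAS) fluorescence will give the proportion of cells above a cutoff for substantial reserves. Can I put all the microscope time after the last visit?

That schedule commits every sample to one holding method before I've seen any signal. If preservation changes the response to a stain, it does so in every replicate, and close agreement among them will conceal the bias until there is nothing left to collect.

Our unexamined choice is methanol. Its rationale comes from water-soluble glycogen, and these granules are insoluble. Toxoplasma cysts also store amylopectin, and they lose PAS brightness when fixed and banked this way, though their trends hold. With no known mechanism, I can't say that ciliates will follow. If they do, I could see a rise after feeding yet undercount well-supplied cells in all six cows.

So I need a microscope session before the first visit. I'll split a trial sample between methanol and the method that keeps cysts bright, which is 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then PBS at 4 °C. Shelf life in PBS isn't established, so I'll also compare short storage with our longest planned wait. If paraformaldehyde is brighter and stable, one final session will do. If it is brighter but drifts, I'll stain after each visit, following the same interval in cold PBS.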